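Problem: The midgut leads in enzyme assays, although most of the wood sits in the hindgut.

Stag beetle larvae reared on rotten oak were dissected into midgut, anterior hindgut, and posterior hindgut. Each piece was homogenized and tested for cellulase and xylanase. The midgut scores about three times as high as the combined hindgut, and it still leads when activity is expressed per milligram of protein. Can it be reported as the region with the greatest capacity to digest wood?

Likely cause: This pattern can arise when grinding releases enzymes from the midgut wall. In life, the peritrophic membrane probably keeps wood away from them. The tissue can hold roughly four fifths of midgut activity, whereas hindgut activity is mostly luminal. Changing the denominator cannot remove that uneven contribution.

Remedy: Repeat the dissection, separating before you grind.

1. Open each segment, including any peritrophic membrane, in about 100 µL of cold buffer matched to its luminal pH.
2. Wash out the fluid and all the wood without scraping. Tube the wall separately.
3. Disrupt, centrifuge, and save the supernatant. Recover particle-bound enzymes from the washed pellet with mild detergent.
4. Assay both extracts with blanks at that pH. Calculate (µmol reducing sugar/min) × (extract volume/assayed volume)/body mass.
5. Total the extracts, combine the two hindgut parts, and rank the regions by contents alone. List walls and individual compartments too.

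Confirmation: Contents plus wall should approximate intact segments from other larvae. Few species have been examined, so check the luminal shares. If they match across regions, the original ranking stands.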